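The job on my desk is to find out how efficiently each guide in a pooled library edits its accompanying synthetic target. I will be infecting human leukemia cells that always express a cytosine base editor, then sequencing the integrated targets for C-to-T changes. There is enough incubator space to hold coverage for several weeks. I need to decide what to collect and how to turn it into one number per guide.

My instinct is to wait as long as possible, since an edited base stays edited. But I am measuring a population, and its makeup changes as cells multiply. In this system, editing averages fall and replicates become less alike from about three weeks after infection. Carrying plenty of cells controls drift, yet the decline still happens.

So the choice of harvests deserves most of my attention. I will infect twice, independently, and put a pellet away every three or four days, including days 10, 14 and 17. For each day I want mean editing, replicate correlation at target positions 4–8, and correlation with the other days. Late samples with reduced editing or agreement stay out, however many reads they offer.

Guides must have at least 100 reads in every sample. I will add their counts across the steady days within each culture, then compare the cultures before merging, because three pellets from one flask are still one replicate.

My number for each guide will be its edited share of the reads pooled over the stable window, planned as days 10–17.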